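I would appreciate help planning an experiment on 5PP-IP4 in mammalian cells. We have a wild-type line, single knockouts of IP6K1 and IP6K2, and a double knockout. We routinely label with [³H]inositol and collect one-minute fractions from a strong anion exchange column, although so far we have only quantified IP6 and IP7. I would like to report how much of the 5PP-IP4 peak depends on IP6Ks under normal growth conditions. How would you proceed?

Your priority is to resolve two small neighboring peaks. Complete IP6K loss can sharply lower the one at the 5PP-IP4 position while raising an earlier one, I(2,3,4,5,6)P5 or its mirror image I(1,2,4,5,6)P5. Counted together, they could suggest that little has changed.

1. Use the double knockout as your reference, since either single knockout still makes IP7. Check that it has no detectable IP6K3, IP7 or IP8.
2. Grow it in parallel with wild type for roughly five days with the label, using inositol-free medium and dialyzed serum. Extract in cold 1 M perchloric acid and save the pellets for lipid counting.
3. Mark both positions with standards. Incubate recombinant IP6K1 with labeled IP6 and ADP for I(2,3,4,5,6)P5, and with labeled I(1,3,4,5,6)P5 and an ATP-regenerating system for 5PP-IP4.
4. Shorten your fractions through this region until you can sum the two peaks separately.
5. Express each peak relative to lipid counts. In each of at least three experiments, calculate R as the knockout value over the wild-type value.
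6. Report 1 − R at the 5PP-IP4 position as the estimated IP6K-dependent share. It may be most of the peak, even during normal growth.

Expect some counts to persist there. A second species appears to co-elute, so calling the whole peak 5PP-IP4 overstates it, and a remnant alone is no evidence of failed editing. Describe it as unidentified, since the idea that it is another IP5 is unproven. The formula treats it as constant and understates the share if it rises.

To support the assignment, give both lines 10 mM sodium fluoride for one hour and examine extracts on a polyacrylamide gel. Look for 5-IP7, IP8 and probable 5PP-IP4 building up in wild type. A slower 1-IP7 band in the knockout is an expected PPIP5K product. You could also treat the remnant with a DIPP phosphatase to see whether it contains a pyrophosphate.

This behavior is known from just one pyrophosphate-rich line and one separation method, so rely on your own standards and your own R.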